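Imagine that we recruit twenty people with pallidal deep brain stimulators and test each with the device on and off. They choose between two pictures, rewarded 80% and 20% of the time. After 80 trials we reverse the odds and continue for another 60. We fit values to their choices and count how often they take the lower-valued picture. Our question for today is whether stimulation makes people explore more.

Think about which picture is lower-valued once the estimates cross. It's the old favourite, so repeating it counts as exploring. In a basal ganglia model, simulated stimulation weakens reward-guided control and lets habit gain influence, adding a few unrewarded choices per 40 trials, even long after reversal. Whether patients do likewise remains unknown.

So take on minus off twice, on the pre-reversal plateau and late after reversal. This is a provisional check: equal rises point towards randomness, while a rise only afterwards, in runs on the old picture, could be habit or slow relearning.

The first remedy to try is an as yet untested choice trace. Each picture's H begins at zero and follows H ← H + η(c − H), with c marking selection as 1 or 0 and η estimated. Fit P(old) = logistic(βΔQ + κΔH), where Q is value and Δ means old minus new. Ask whether stimulation shifts habit weight κ, value sensitivity β or learning rate.

Then simulate each shift alone and repeat your whole analysis. Unless it separates them, present a "lower-value choice rate" with all the competing explanations.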